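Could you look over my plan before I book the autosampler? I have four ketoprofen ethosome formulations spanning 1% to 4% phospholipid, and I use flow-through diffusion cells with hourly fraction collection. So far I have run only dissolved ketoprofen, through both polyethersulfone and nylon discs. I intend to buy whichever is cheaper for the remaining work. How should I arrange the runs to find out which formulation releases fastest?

A membrane's effect on measured release can change with the formulation placed on it. Even identical solution curves would leave open whether your discs rank ethosomes alike, so postpone the purchase.

Run all four formulations on both materials at matched pore size, with about six replicates. If time is tight, protect the 4% runs, where interference is especially likely to show. Presoak the discs in receptor fluid, and include equally concentrated ketoprofen in the ethosomes' solvent.

Collect for about eight hours. Multiply each fraction's concentration by its volume, keep a running total and divide by diffusion area. Fit the straight region against √t, taking the slope as rate and the squared horizontal intercept as lag. Afterward, cut up each disc, sonicate it in ethanol for 15 minutes and assay it.

Calculate each formulation's between-material rate ratio with a confidence interval. Ratios that shift with lipid beyond scatter implicate at least one material. Drop one that is slower, lags longer and holds more drug, however well it separates solution from ethosomes. It could be causing that separation.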